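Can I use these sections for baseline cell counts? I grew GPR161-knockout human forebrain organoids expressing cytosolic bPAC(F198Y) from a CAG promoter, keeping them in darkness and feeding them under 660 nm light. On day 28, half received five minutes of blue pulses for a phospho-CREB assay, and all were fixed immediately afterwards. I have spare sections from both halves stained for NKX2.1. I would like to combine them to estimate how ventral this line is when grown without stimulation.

Counts like these arise from patterning that unfolds over days. Without GPR161, cells make less GLI3 repressor, Hedgehog targets switch on, and progenitors gradually acquire ventral proteins such as NKX2.1. Your sections record that history.

Illumination would distort the baseline if a strongly expressed cyclase had been driven throughout patterning. Sustained cAMP can push these mutants back towards dorsal fates whether it comes from the cilium, the cytosol or forskolin, so a chronically lit cytosolic line has to be regarded as treated.

Your organoids, however, saw blue light only in the five minutes before fixation. That is long enough to phosphorylate CREB, but far too short to respecify progenitors or clear their NKX2.1 protein. As far as fate is concerned, both halves grew in the dark.

Go ahead and combine them. Divide NKX2.1-positive nuclei by total nuclei for each organoid, then summarise across organoids, keeping track of batch. Report the result as the dark baseline of this particular line, which may be similar to its parent's or somewhat lower.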